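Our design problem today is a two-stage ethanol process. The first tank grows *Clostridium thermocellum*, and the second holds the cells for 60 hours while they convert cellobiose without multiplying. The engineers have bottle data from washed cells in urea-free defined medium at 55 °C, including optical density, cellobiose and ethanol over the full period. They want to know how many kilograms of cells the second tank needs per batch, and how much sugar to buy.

The usual calculation takes the average bottle rate and scales it up, but these bottles understate what resting cells can do. Without nitrogen, fermentation gives out after about a day, with around half the cellobiose untouched. Loss of ammonium activation of glycolytic enzymes is one possible reason. You would be sizing the plant around a side effect of the assay.

Get new inputs using sulfur limitation. First, retain urea, phosphate, vitamins, trace metals and 5 g/L cellobiose. Remove sodium sulfate, exchange bulk sulfates for chlorides, and take cysteine from 0.1 down to 0.01 g/L. Deoxygenate well, and do not compensate with sulfide, which supplies sulfur.

Second, wash growing cells anaerobically and start at OD600 0.6 to 0.7. Include a complete-medium control to confirm healthy growth and a sulfur-limited, sugar-free control to measure products from glycogen.

Third, find the plateau, normally near OD 1.3 to 1.5, and count time from there. If growth goes much further, look for sulfur carryover. If little sugar remains, repeat with more.

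Fourth, follow cellobiose, glucose, ethanol, acetate and lactate. Fermented cellobiose equals moles consumed minus half the moles of glucose released. Ethanol yield is ethanol formed divided by that quantity. For each interval, the specific rate is ethanol formed per liter divided by biomass concentration and duration.

Now size the batch. Multiply each interval's rate by its duration and add the results to get ethanol per gram of cells. Divide your ethanol target by that sum. Never extend the first rate across all 60 hours, because activity falls rapidly at 55 °C and more slowly at 45 to 50 °C. For sugar, divide the target by the yield, then allow for released glucose, leftover cellobiose and growth.

These estimates apply to sulfur-limited cells, which divert substantial carbon to lactate. The recipe is not an established optimum, so confirm that activity lasts 60 hours in your medium.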